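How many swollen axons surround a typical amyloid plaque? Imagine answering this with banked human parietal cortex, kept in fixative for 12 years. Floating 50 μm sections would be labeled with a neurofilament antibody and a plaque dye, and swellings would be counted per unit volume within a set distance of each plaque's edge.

A swelling is counted only if visibly labeled. In long-fixed human cortex, one 72-hour incubation leaves some antibodies weak or restricted to the surface. If only half the sampled depth labels, evenly distributed swellings appear half as dense.

Further rounds improve labeling without retrieval or clearing, so a dark interior cannot establish that the epitopes are lost. It follows that poor staining calls for another section, given one or two extra 72-hour rounds of fresh, normally diluted primary before washing and secondary. If axons then contrast better with background at both surface and mid-depth under unchanged settings, count using that schedule.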